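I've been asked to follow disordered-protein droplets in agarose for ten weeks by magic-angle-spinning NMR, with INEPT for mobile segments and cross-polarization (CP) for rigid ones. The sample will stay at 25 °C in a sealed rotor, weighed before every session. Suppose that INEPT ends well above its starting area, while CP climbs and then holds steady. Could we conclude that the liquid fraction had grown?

Most people would ask about drying, but the seal and the weighings cover that. What bothers me is comparing young and old samples on a number that has more than one input. Whichever has more of the overlooked input will seem richer in the thing I'm counting.

Disease genes are like this. Their connections in interaction networks look distinctive partly because they belong to functions that are unusually wired anyway, and the gap usually narrows against genes of matching function.

My overlooked input is speed of motion. INEPT area reflects both the number of mobile chains and how much of their signal survives the transfer delays. If old droplets hold faster chains, I'd report liquid that was never gained. Nothing general tells me that chains should speed up, but INEPT can rise and sharpen over weeks despite accumulated solid, probably for that reason. Labs disagree, so I need to test our sample.

The rise alone, then, wouldn't support the claim. I'll compare linewidths and measure proton and carbon transverse relaxation times at each age, dividing the area by exp(−tH/T2H − tC/T2C), where tH and tC are the total transfer delays. If motion explains the gain, that should remove it. I'll also run gels on supernatants of parallel samples, looking for fragments or released protein. And I'll draw two separate expected curves: CP appearing within hours, and INEPT possibly dipping, then climbing beyond the CP plateau.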